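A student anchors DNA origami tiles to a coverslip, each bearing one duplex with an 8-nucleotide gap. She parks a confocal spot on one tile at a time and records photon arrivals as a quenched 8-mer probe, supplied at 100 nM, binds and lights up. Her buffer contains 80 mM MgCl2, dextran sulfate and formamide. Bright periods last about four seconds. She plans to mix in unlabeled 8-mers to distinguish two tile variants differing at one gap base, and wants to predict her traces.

Question 1. Will bright periods still last four seconds when the matching oligo is present?

Answer. She should expect them to become shorter. If the oligo merely occupied vacant gaps, it would lengthen dark periods and leave bright ones alone. However, 100–600 nM complementary oligo can markedly reduce a bound probe's dwell, even with no designed toehold. Her gap and buffer provide the relevant conditions, whatever detector she uses. Invasion at frayed ends might be responsible, although prevention of unresolved rebinding could look the same. Laboratories have had mixed results, so she must verify the trend on her tiles.

Question 2. How should she quantify the change?

Answer. She should record at 0, 100, 200, 300 and 600 nM, using matched and single-mismatch oligos in separate series. Above all, she must fit bright-period durations anew in every condition. For two exponential components with populations a₁ and a₂, she calculates τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). She then plots 1/τ against concentration C and tries 1/τ = 1/τ₀ + kC. Purely as arithmetic, halving four seconds at 500 nM would require k = 5 × 10⁵ M⁻¹ s⁻¹. Her own k must come from the fit, since slow toehold-free rates for long duplexes may badly underestimate it.

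She should also count events per minute, rebin the photons more finely to look for overlooked flashes, and end with probe alone to confirm that the sites survive.

Question 3. How should she distinguish the variants?

Answer. She should compare total bright time per tile over equal recordings. Like camera localizations, this reflects frequency multiplied by dwell, so its decline cannot be assigned wholly to blocking. Beginning around 300 nM, she picks the concentration that best separates matched from mismatched oligo, and assigns each tile to the oligo that darkens it most. She discards sparsely sampled tiles and validates the assignments on known variants.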